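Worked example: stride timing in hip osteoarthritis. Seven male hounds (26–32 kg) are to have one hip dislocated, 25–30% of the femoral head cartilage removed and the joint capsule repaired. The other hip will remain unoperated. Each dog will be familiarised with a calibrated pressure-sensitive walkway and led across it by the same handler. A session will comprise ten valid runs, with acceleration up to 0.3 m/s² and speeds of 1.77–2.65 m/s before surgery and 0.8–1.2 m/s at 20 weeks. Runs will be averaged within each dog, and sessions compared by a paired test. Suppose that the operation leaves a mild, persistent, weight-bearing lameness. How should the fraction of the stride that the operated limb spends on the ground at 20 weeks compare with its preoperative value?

A dog spares a painful limb, so the obvious prediction is a smaller stance fraction at 20 weeks. However, the two speed ranges do not overlap. Hounds of this size will generally trot at 1.77–2.65 m/s and walk at 0.8–1.2 m/s. A hind limb is grounded for roughly 40–45% of a trotting stride and 60–65% of a walking stride, whereas mild lameness removes only a few percentage points. Averaging and pairing cannot remove a shift shared by every dog.

The operated limb's stance fraction should therefore rise despite the lameness. To isolate the effect of surgery, record both sessions at the same speed and gait, and compare symmetry between the hind limbs.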